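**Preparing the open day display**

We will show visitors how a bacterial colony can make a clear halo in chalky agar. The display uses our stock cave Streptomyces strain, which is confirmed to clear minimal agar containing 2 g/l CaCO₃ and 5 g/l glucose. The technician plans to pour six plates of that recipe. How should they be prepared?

1. Keep the recipe. Glucose hides many dissolvers when unknown cave Streptomyces are screened on minimal agar, but this strain clears this very medium, and no isolate is being classified.
2. Swirl the agar while pouring, because carbonate settles.
3. Spot five plates and leave one uninoculated, so visitors can compare them.
4. Incubate at 28°C for 4 weeks to give the halos time to develop.
5. Seal the plates for safe handling, and put the clearest on display beside the blank.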